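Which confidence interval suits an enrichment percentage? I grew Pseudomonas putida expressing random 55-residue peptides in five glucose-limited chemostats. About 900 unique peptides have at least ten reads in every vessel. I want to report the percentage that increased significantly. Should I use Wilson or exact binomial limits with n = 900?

Either works, but your n may be wrong. Unique peptides can be slightly mutated copies of one clone, with plenty of reads in all five vessels. One such family could occupy a fifth of your list, counting a single success or failure over and over.

Compute pairwise Hamming distances and sweep single-linkage cutoffs until the clusters plateau. Take the lowest-standard-error member of each. Now n is the number of clusters, and your successes are the chosen members that rose significantly. Use those units for regressions too. Keep 900 only if nothing clusters.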